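How far can you trust an expectation away from where it was learned? People who measure cholesterol leaving cells know that the transporter ABCA1 handles much of the traffic into human serum. They can overrate its share severalfold with mouse serum, which may offer it fewer suitable acceptor particles.

Software is no wiser. A vessel tracer taught on eye and chick membrane photographs can turn a single broad skin vessel into many little branches, perhaps because the width and texture are new to it. In each case, the unfamiliar gets described as though it were the familiar. That brings me to your project.

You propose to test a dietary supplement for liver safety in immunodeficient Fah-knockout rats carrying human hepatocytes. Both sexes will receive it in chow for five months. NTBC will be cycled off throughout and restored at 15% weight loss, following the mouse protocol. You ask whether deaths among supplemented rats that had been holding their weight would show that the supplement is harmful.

That inference rests on what steady weight means in another species. Mice are your human serum and your training photographs, and they probably lead you to expect too much warning. They survive a month or more without NTBC, while rats typically last ten days. Your cycling alone could produce those deaths, and you might condemn a harmless supplement. Unsupplemented controls would expose the problem, but you would lose most of them too.

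Images can be recounted, whereas your error must be prevented. In these rats, weight is not a dependable measure of liver injury, so put rescue on a fixed timetable, even if you lower NTBC instead of removing it. Give both groups 0.2 mg/L for 7 days and 5 mg/L for 4, repeating from the week before transplantation. Confirm tolerance first in a few untransplanted rats from your colony, and rescue any sick animal early. Please don't grant a healthy-looking rat extra days, because with nine-day phases you should expect about half to die.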